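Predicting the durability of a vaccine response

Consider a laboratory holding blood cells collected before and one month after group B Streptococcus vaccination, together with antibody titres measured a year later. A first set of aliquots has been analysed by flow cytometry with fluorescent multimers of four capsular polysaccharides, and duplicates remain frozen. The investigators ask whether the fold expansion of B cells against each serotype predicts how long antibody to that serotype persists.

A sialylated capsule can attach to a B cell without engaging its antigen receptor. The terminal α2,3-linked sialic acid of these polysaccharides is a Siglec ligand, and this apparently explains why some B cells stain with several serotypes. Dump channels, streptavidin decoys and dual labelling all admit these cells, since they are B cells binding the glycan itself.

The error carries into the ratio. If the true frequency rises from S₀ to S₁ above a constant background B, the measured expansion is (S₁ + B)/(S₀ + B). A background equal to the baseline turns a ninefold rise into a fivefold one, and differences between donors can obscure the relationship with titre. Both visits must therefore be measured with Siglec-9 blocked.

Four fluorochromes supply n(n−1)/2 = 6 pairs, enough for a unique pair per serotype with spares for background. Each conjugate is prepared separately by gradual addition of streptavidin to a 4:1 polysaccharide-to-streptavidin molar ratio, quenched with 28 µM biotin, and centrifuged at 2,500 × g for five minutes.

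Cells receive viability dye with Fc block in PBS, followed by surface antibodies. Each incubation lasts 20 minutes on ice and ends with a wash in PBS containing 0.5% BSA and 2 mM EDTA. **Unlabelled anti-Siglec-9 is then added at 10 µg/mL**, provisionally for 15–20 minutes on ice without washing. A no-multimer portion is withheld, and the remainder receives probes, titrated around 2.5 µg/mL, for 30 minutes on ice before a final wash.

**Only cells bearing their assigned pair and no other probe colour enter the ratio.** Cross-reactive cells are tabulated apart. Baselines below the detection limit, estimated from a spare pair, cannot give reliable ratios.

Because blocking rests on little evidence, paired blocked and unblocked aliquots should confirm that cross-reactivity falls while single-serotype cells remain. Probe identity is verified on antiserum-coated beads. Specificity is tested with unmodified capsule (100 µg/mL, 30 minutes), using both matched and mismatched serotypes because either might compete for Siglecs.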